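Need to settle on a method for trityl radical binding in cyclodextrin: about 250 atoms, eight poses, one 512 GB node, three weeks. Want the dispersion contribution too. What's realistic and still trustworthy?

I'd use open-shell HFLD in ORCA, cross-checked with DFT. It gives you the interaction energy and an explicit dispersion term, and should fit your node. Well-converged DLPNO-CCSD(T) on eight poses is unlikely to fit three weeks.

1. Preoptimize with GFN2-xTB, then refine with r2SCAN-3c in implicit solvent. Allow about five days.
2. Run HFLD/def2-TZVP(-f) with RIJCOSX and TightSCF, defining host and guest as two fragments. Start with NormalPNO and TCutPairs tightened to 1e-5. Sixteen processes at about 22 GB each leaves memory headroom. By default, add the dispersion to the counterpoise-corrected UHF interaction energy, since only the dispersion step needs quasi-restricted orbitals (QROs).
3. Time one pose immediately, aiming for a day or so including counterpoise correction. If it is much slower, reserve HFLD for the best three.
4. Check the spin in both complex and free radical, because UHF can be badly contaminated for trityls. If the spin-squared value exceeds 0.75 by more than roughly 0.2, also form totals from QRO and ROHF energies, which may then be more accurate. If they disagree, check a truncated model against DLPNO-CCSD(T).
5. Run ωB97M-V/def2-TZVP with counterpoise on all eight as an independent ranking.

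Add host and guest deformation energies and a DFT solvation correction before ranking, since cyclodextrin hydrogen bonding and desolvation can reorder poses. Treat gaps under 1 to 2 kcal/mol as unresolved.

If HFLD proves troublesome, report the DFT ranking with a B3LYP-D4 dispersion estimate, labelled as functional dependent. That is also the safer route for a charged trityl, since HFLD treats polarization only at the Hartree–Fock level.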